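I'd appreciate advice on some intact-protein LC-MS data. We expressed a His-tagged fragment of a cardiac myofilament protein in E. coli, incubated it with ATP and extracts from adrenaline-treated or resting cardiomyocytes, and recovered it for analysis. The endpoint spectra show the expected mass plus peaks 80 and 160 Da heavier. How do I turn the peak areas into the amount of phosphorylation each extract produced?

Ordinarily you would credit every 80 Da addition to the extract, but mass also counts phosphate attached in E. coli, which can modify fragments lacking a kinase domain. Its prevalence is uncertain, so measure your unreacted stock. If it has phosphatase-sensitive heavier peaks, treat the batch with untagged alkaline phosphatase, repurify on Ni-NTA and recheck. Repeat both reactions with that batch, sampling at time zero and at the end. Estimate phosphates per molecule as (area at +80 + 2 × area at +160)/total area, and report only the rise from time zero.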